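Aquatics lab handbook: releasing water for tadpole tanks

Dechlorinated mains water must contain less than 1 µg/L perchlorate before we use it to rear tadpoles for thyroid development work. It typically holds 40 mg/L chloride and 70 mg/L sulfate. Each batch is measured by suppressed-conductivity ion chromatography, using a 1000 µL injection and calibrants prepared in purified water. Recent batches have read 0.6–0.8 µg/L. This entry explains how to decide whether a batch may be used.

1. Spike similar perchlorate-free water at 1 µg/L. Tailing from ordinary anions can conceal up to about half the perchlorate, even when replicates agree.
2. Divide its response by an equal calibrant's response to obtain recovery. Published experience is mixed, so we need our own value.
3. If recovery is below 85%, try smaller injections, keeping enough sensitivity. Losses increase with volume and at lower concentrations.
4. Divide existing readings by recovery at their original volume, because apparent passes may be failures. Withhold batches near or above 1 µg/L until mass spectrometry confirms their level.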